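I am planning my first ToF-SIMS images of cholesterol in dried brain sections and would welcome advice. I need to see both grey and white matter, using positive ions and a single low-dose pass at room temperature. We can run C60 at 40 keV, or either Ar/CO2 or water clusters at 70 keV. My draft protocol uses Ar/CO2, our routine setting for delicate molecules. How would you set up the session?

Begin with water clusters, and test them against C60 on a section you can spare. Ar/CO2 is the weakest candidate for this job. Although it breaks up less cholesterol than C60, it produces fewer counts at m/z 369.35, and grey matter may all but vanish. A molecule that survives is only detected if it also carries a charge, which water helps it acquire.

First, tune the water beam to 0.20 eV/u. The cluster size is 70,000 / (0.20 × 18), or a little under 20,000 molecules.

Next, give each beam about five untouched areas in cortex and five in corpus callosum, all at 1e12 ions/cm². Calculate the mean yield for each region as counts / (dose × area).

Then choose a beam that shows both regions clearly, favouring water if relative abundance matters. C60 may win on signal, but its grey-matter performance varies between laboratories, and the evidence for these rankings is limited.

Should you later switch to negative ions, use water at 0.35 eV/u, since both alternatives are weak in grey matter there.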